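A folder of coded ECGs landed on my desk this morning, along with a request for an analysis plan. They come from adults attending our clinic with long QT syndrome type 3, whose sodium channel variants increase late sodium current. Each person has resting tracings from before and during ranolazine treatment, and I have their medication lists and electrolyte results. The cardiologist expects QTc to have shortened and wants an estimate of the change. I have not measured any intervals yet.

Is there any reason to doubt the expected direction? There would be if these were mouse ventricular myocytes exposed to 30 µM ranolazine. In those cells the drug prolongs APD90 despite blocking late current, presumably through other targets, and I would want a more selective blocker such as eleclazine to test the current's role.

These tracings come from people with long QT syndrome type 3. Human repolarization relies on a different mix of currents, and ranolazine is known to shorten QTc in this condition. The cardiologist's prediction stands, and an ordinary paired analysis will do.

I will measure QT and RR with treatment status hidden, using the same lead and the same rule for the end of the T wave throughout. I will apply one rate correction to every tracing, dividing QT by the cube root of RR in seconds. Then I will subtract each person's baseline QTc from their treatment QTc and report the mean difference with its confidence interval, noting any medication or electrolyte changes. A decrease can be read as the expected response.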